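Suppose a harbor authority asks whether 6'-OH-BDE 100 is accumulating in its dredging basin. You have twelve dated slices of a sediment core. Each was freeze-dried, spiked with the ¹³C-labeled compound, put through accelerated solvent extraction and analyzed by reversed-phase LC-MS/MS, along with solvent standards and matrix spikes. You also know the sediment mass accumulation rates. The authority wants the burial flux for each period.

Flux is concentration times accumulation rate, so let's get the concentration right. This compound partly turns into an unidentified OH-pentaBDE that elutes a little earlier. So does its label, and your extraction encourages the change. Integrate only the familiar peak and you may report a contaminated layer as empty, creating a false trend.

Compare an extracted spike with a solvent standard to learn the spacing. Then find the pair in every injection's labeled channel, because sediment shifts retention. Accept native peaks only with a coeluting labeled partner and the confirmation transition.

Now add before you divide. R is native parent plus product area, over labeled parent plus product area. Treat blanks and standards identically, and fit R against the standards' native/labeled concentration ratio for slope a and intercept b. Concentration is (R − b)/a, times nanograms of label, divided by dry grams.

We haven't verified that both forms respond equally, so flag layers showing only product. Report native spike recoveries with your fluxes, too, since you could still be low by about half.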